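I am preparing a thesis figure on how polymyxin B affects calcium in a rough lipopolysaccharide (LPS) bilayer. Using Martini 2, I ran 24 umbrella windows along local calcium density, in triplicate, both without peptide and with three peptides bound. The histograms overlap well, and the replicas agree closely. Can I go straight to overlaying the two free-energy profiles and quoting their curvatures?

Check that the headgroup region is still moving in every window before you overlay anything. This model can freeze sugars, ions and water as calcium leaves, and polymyxin can move that transition to milder depletion. A peptide that eases displacement could then seem to hinder it. Triplicates offer no protection if all three freeze.

Take the last microsecond of each window and average the lateral density of headgroup water, calcium and LPS core on separate maps. Crisp dots, especially of water, indicate immobilized beads. For that same interval, plot the mean lipid A phosphate fluctuation, RMSF = √⟨|x − ⟨x⟩|²⟩, against calcium density. Freezing starts where dots emerge and RMSF sinks below that of an unbiased bilayer without peptide.

Shade those ranges in your figure, and interpret curvature only where both systems remain mobile. Should they share no such range, or should steepening follow freezing, say that you cannot disentangle freezing from binding. This restriction is a safeguard resting on limited evidence, so check the direction with atomistic runs of both systems, examined in the same way.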